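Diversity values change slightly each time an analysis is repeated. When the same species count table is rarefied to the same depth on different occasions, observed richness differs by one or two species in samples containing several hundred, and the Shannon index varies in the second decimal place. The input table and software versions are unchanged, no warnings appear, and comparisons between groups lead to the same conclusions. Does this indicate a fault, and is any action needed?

No, this is expected. Rarefaction draws reads at random, so very rare species are caught in some draws and missed in others. Differences this small are harmless, and your conclusions stand.

To make the reported numbers repeatable:

1. Set and record a seed, for example with set.seed(42) immediately before rarefying in R, or with rngseed in phyloseq's rarefy_even_depth. Keep the sample order fixed too.
2. Preferably, rarefy 100 times or more and average the diversity values, so that no single draw determines the result. Calculate the indices for each draw first, because averaging the count tables inflates richness.
3. State the depth, seed, number of draws and software version in your methods.

Two runs of the seeded script should then match exactly.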